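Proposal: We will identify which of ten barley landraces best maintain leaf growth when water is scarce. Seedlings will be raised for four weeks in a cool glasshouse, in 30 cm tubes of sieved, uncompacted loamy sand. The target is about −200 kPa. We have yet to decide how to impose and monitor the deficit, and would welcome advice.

Review: The target specifies one property of a medium whose properties are linked. Adjusting one tends to drag others along, and their effects are then credited to the one recorded. Simply withholding water would also stiffen this soil, so a landrace that copes well with scarcity but badly with mechanical resistance could be wrongly rejected.

Uncompacted loamy sand can roughly triple in strength, to 1 MPa, at your target. In wheat, 0.75 MPa curbs leaves and tillering without any deficit. Barley may behave likewise, but that needs checking.

I suggest calibrating both matric potential and penetrometer resistance against water content, then weighing tubes daily to follow both. Run the landraces in separately calibrated vermiculite too, since it hardly stiffens. Where stunting appears mainly in soil, with thicker roots at equal nitrate supply, suspect impedance and don't reject the landrace on that result.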